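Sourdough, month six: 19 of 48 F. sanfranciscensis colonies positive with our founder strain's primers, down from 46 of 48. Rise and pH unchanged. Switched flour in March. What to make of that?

Your founder is most likely sharing the starter with another F. sanfranciscensis strain. A fall from 96% to 40% is far beyond sampling noise (the new figure is good to about 14 points either way), and strains of one species can do much the same job, so unchanged rise and pH are no surprise. The starter itself is fine.

The flour is a reasonable suspect, either because it favoured a minority already there or because a newcomer arrived with it. Your two original negatives hint at the former. With only two time points, though, the shift could also reflect feeding, temperature or competition that would have happened anyway.

The other real possibility is false negatives from colony PCR, so check that first. Retest a dozen of the 29 negatives from fresh lysates with both the founder primers and a species PCR, alongside a founder colony prepared the same way. If the founder band appears or the species reaction fails, improve the extraction and recount. If only the species band appears, compare a few with the founder by rep-PCR or RAPD. Different patterns mean another strain. Identical ones call for sequencing two or three, since the founder may have lost your marker, especially if it sits on a plasmid.

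To test the flour, split the starter into three jars on the old flour and three on the new, feed them identically with separate utensils, and score 48 colonies per jar after 10 to 15 feeds. A rebound only on the old flour would implicate the switch, while similar trends in both point elsewhere. Keep the medium and incubation constant and pick colonies of all sizes, because strains can plate differently.

Freeze some starter and a few colonies of each type in 20% glycerol now. If you need the founder to dominate, restart from its stock on the old flour. Otherwise, carry on and count monthly to see whether it settles or disappears.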